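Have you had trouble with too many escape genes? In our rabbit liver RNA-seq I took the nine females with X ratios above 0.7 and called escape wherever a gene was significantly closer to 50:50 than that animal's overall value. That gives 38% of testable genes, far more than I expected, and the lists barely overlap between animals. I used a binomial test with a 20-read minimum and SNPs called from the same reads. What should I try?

Most of that 38% is probably false positives, especially given the poor overlap. I'd work through these in order:

1. The binomial test underestimates noise. Use a beta-binomial with dispersion estimated from autosomal genes, count each fragment once, and require an FDR below 5% plus a shift of at least ten percentage points.

2. Some of the nine may not be skewed, since mixed RNA could mimic both skew and escape. Run the identical pipeline on two autosomes nearest the X in size, dropping samples where either reaches about 0.60 (check that your other females fall below this).

3. RNA-based SNP calling favours balanced sites and admits editing and paralogue artefacts. Remove A-to-G editing candidates, repeats and multimappers, and require agreement between SNPs within genes.

4. Reference bias can pull ratios towards 50:50. Apply WASP filtering, then recalculate each baseline without pseudoautosomal genes.

For a quick diagnosis, plot each gene's shift against depth. Small significant shifts at high depth suggest overdispersion, while shifts towards the reference allele suggest mapping bias. Any males will expose false heterozygous sites. If the excess persists, genotype DNA from the nine females.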